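Two humps in a plot of pairwise DNA differences may record two population expansions. Dating software built for a single expansion usually follows the dominant hump, and can approve a date that ignores the other event entirely.

Tumour imaging has a related difficulty. Lamp light leaking through a filter can produce a rising background. If only falling backgrounds are allowed, that light contaminates the marker estimate and residuals. Both fits misassign whatever their preset form cannot describe.

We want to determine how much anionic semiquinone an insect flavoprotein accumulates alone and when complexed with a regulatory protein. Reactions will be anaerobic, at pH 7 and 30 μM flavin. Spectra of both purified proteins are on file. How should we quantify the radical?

Using the filed spectra would preset the components, leaving their amounts to absorb any mismatch. They correspond to the single expansion and the compulsory falling background. A radical that absorbs less in the complex would be undercounted, and the regulator could seem inert or inhibitory.

Binding can diminish semiquinone absorbance while enhancing yield. Evidence is limited to one pair, so test both effects here.

1. Generate semiquinone anaerobically with dithionite, maximising its near-377 nm peak.
2. Add regulator without further reductant, and compare with the dilution-corrected summed spectra.
3. Use electron paramagnetic resonance (EPR) to exclude radical loss on mixing.
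4. Freeze endpoints with and without regulator, and report yields from nonsaturating EPR calibrated with 5–80 μM standards.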